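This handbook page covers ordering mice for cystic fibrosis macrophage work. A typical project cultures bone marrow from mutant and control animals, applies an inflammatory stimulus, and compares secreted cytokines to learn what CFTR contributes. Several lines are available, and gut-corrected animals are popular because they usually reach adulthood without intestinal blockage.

1. Read the full genotype and exclude donors carrying Tg(FABP-hCFTR). Macrophages from the gut-corrected Cftr(tm1Unc) line express this human transgene, so a normal response cannot show that CFTR is unnecessary. Matching controls for the transgene leaves it in both groups.

2. Order transgene-free null, F508del or G551D animals with wild-type littermates. Where obstruction is prohibitive, choose LysM-Cre deletion with Cre-matched controls. Measure deletion efficiency, because it can be incomplete.

3. Assay DNase-treated macrophage RNA for human CFTR and the disrupted mouse region, since mouse primers alone can give false reassurance. Wild-type macrophages and CFTR-expressing human epithelial cells show that the assays work. Reactions without reverse transcriptase expose DNA carryover.

4. Probe protein with an antibody recognizing both species, ideally using transgene-free null cells to establish background. Confirm F508del and G551D defects functionally instead, because RNA and protein can persist.

5. Repeat any earlier gut-corrected experiments in verified deficient cells before relying on them. The transgene's functional effect remains uncertain, so those results leave the question open.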